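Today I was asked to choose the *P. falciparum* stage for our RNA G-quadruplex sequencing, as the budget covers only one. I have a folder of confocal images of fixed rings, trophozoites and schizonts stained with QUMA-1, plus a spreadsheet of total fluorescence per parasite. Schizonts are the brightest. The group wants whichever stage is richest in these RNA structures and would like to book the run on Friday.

My recommendation depends on whether that brightness belongs to RNA. The dye's selectivity in human cells doesn't seem to hold in fixed parasites, where much of the signal is nuclear and DNase-sensitive and only some responds to RNase. Schizonts contain many genome copies, so they could top the spreadsheet through DNA alone. Support for this is thin and qualitative, so I can't simply apply a standard discount. I need fresh slides before we book.

1. For every stage, I'll prepare five fixed, permeabilised slides from one harvest. Four will spend an hour at 37°C in buffer alone, DNase (about 0.12 U/µl), RNases A and T1, or all the enzymes. The fifth will be my unstained background.
2. I'll stain the first four with 1 µM QUMA-1 and DAPI, then image everything at identical settings. DAPI will locate nuclei, and its loss will tell me the DNase worked.
3. I'll measure nucleus and cytoplasm separately wherever I can resolve them, which may be impossible in rings. Each digest gets compared with the buffer slide of its own stage.
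4. I'll estimate the share each enzyme removes as (buffer-only − digested)/(buffer-only − unstained). Anything left after double digestion suggests nonspecific binding or an unfinished digest.
5. I'll count only RNase-sensitive, DNase-resistant fluorescence as candidate RNA quadruplex signal, and see whether any stage clearly has more of it.

Schizonts may still lead, but this check is too rough to settle a close contest, and it won't tell us how much RNA is folded in living parasites. If the slides aren't ready by Friday, I'll explain that the current images probably include substantial DNA signal and cannot rank the stages. We would then choose by biological interest and RNA yield. Either way, the sequencing should use DNase-treated, polyadenylated RNA.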